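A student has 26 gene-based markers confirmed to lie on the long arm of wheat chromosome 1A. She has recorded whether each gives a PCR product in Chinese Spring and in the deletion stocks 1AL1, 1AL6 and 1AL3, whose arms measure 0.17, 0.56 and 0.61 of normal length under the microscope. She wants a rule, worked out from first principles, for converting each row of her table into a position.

A marker at position x amplifies if x lies below breakpoint b, or if its sequence survives elsewhere. Microscopy measures only b, so a band implies x < b only when nothing distal survives.

In that case, losses must be nested: absence at 0.61 forces absence at 0.56 and 0.17. Check every row for this. Limited evidence shows that 1AL6 violates it, retaining some markers that 1AL3 lacks, so discard its boundary.

Use 1AL1 and 1AL3. Presence in both gives 0–0.17, presence in 1AL3 alone gives 0.17–0.61, and absence from both gives 0.61–1.00.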